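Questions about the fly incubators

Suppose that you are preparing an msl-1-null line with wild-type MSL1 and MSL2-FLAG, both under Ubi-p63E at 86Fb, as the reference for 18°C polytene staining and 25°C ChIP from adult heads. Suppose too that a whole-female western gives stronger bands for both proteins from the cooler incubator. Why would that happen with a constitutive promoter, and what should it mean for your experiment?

The effect is real, but its cause is unresolved. Adult females of this genotype do hold more of both proteins at 18°C than at 25°C, whereas GAL4/UAS expression falls with cooling. The explanation could lie in the promoter or in the proteins themselves, and a western cannot tell those apart. Describe it as higher protein abundance, without calling the promoter cold-activated.

You can plan the experiment without knowing the mechanism.

1. Hold copy number and temperature constant between the reference and any mutant. MSL phenotypes are sensitive to dosage, so an unmatched control can mislead.
2. Divide one cross between the two incubators. Using siblings keeps differences between stocks out of the comparison.
3. Collect third-instar salivary glands and adult heads from each half, matching sex and stage within each tissue. A whole-fly increase doesn't establish what happens in a particular organ or in larvae.
4. Run the cold and warm samples of each tissue together on one gel, in twofold dilution steps. There is no established size for the increase that you could use as a correction, and the series lets you compare unsaturated bands.
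5. Normalize to a total-protein stain. This avoids relying on one reference protein being indifferent to temperature.
6. Probe for both MSL1 and MSL2-FLAG. They act together, so a steady level of one is not enough.
7. Repeat any difference with an independent rearing. A single crowded or dry vial should not decide the design.

Where the assayed tissues have similar levels at both temperatures, continue with cool spreads and warm ChIP. Where they differ in either direction, your first move should be to try both assays at a single temperature. Put the staining and the profiles into one conclusion once the main result stands there.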